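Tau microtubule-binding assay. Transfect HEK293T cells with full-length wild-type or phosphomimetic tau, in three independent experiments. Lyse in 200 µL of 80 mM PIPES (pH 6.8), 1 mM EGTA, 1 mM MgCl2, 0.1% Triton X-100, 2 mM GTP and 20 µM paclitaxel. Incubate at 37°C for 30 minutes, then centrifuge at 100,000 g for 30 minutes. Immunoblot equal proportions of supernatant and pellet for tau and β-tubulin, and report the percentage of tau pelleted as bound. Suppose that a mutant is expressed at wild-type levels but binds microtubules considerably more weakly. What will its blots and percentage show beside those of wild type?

The lysate is not precleared, so any tau aggregated or trapped in debris will count as bound. To obscure the comparison, that background would have to dominate the pellet. Full-length tau is highly soluble, however, and unseeded wild-type or phosphomimetic tau aggregates little in HEK293T cells. Trapping should be minor and similar for both constructs, slightly raising both percentages.

The mutant will therefore show a fainter pellet band and a stronger supernatant band than wild type, with similar total tau. β-Tubulin should lie mainly in the pellet in both. The percentage bound, calculated as 100 × pellet/(pellet + supernatant), will be clearly lower for the mutant across the three experiments.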